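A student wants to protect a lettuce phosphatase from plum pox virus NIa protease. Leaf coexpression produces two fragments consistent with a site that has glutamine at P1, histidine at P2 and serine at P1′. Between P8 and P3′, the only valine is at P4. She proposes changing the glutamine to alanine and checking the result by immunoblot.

Question 1. When can this kind of substitution leave a site cleavable?

Answer. The concern arises when P5 is also valine. That residue can become P4 for a cut one position upstream, with the introduced alanine as P1′. This mechanism is inferred from limited evidence, but such a match justifies changing both P2 and P1 to alanine.

Question 2. Does her design need that second change?

Answer. No. A suspect register needs valine at P4 and alanine, serine, glycine or threonine at P1′. Shifting the cut one or two residues either way puts the original P6, P5, P3 or P2 in the P4 position. None is valine in her protein, so she should make the single substitution as proposed.

Question 3. What would demonstrate protection?

Answer. She should tag both ends and compare mutant and wild type with active and inactive protease. The mutant is protected if it is expressed and gives no protease-dependent fragments with either tag while the wild type is cut. Remaining full-length protein alone is insufficient.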